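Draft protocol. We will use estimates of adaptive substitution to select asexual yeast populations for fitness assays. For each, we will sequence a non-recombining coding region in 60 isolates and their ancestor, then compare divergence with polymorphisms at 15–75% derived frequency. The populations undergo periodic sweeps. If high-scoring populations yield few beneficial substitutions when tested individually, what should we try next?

Comments. The score depends on a cleanup, and cleanups can take wanted material along with the unwanted. Hexane used to strip fat from tissue extracts also carries off ceramides, changing the apparent lipid mixture.

Your discarded layer is the variants above 75%. Sweeps without recombination fix weakly harmful mutations, and that layer signals their passage. Ignoring it tends to raise the adaptive score, so you may be selecting populations rich in hitchhikers. Before assaying more:

1. Compare each population's non-synonymous/synonymous ratios below 15% and at 15–75%, bootstrapping whole sequences.
2. Where the first is clearly greater and the original score is positive, rescore using all unfixed variants from 15% upward.
3. Where they are similar and non-synonymous variants are overrepresented above 75%, suspect clonal interference and retain 15–75%.
4. Where synonymous variants more than explain a strong high-frequency rise, suspect background selection regardless, and consider asymptotic extrapolation.
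5. Rank again, reporting both windows.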